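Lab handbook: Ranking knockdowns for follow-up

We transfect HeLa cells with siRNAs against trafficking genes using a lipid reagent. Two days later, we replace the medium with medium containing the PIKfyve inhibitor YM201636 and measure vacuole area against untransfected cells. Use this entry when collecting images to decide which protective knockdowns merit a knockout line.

YM201636 can precipitate with leftover transfection reagent, so lost drug can mimic protection.

1. Before dosing, wash all dishes at least three times with warm, drug-free complete medium, because one exchange leaves residue. Waiting two days is no proven substitute.
2. Add drug diluted in fresh medium, to avoid reintroducing reagent.
3. Look for crystals and compare dosed mock-transfected and untransfected cells, because even partial doses produce vacuoles.
4. If crystals appear or mock-transfected cells respond less, repeat with extra washes before ranking. Three is a precaution based on bench observation.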